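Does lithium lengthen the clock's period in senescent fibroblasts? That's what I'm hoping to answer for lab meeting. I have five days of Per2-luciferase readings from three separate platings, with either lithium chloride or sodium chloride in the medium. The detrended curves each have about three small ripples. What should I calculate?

Calculate five periods per curve over one window, using a damped cosine fit and the mean spacing of peaks, troughs, rising mean-crossings, and falling mean-crossings. Small ripples can change shape, pushing these measures far enough apart to give significant effects of opposite sign, so one p-value cannot settle your question.

Test lithium against control separately for each, correct for multiple testing, and show all five differences. Claim lengthening if they all point that way. If significant results conflict, present the effect as unresolved, without averaging them or choosing the one you expected.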